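# Finish the urea/phosphate cure before exposing cellulose to HCl gas

When cellulose is phosphorylated by heating (curing) with urea and phosphate, then taken unwashed into HCl gas to make nanocrystals, whatever the cure leaves behind also meets the acid. After a shortened cure, the material blackens almost instantly and irreversibly on contact with the gas at room temperature. After 72 hours at 105 °C, it does not blacken. Treating the oven step as ordinary drying can therefore cost you the batch.

At 105 °C, the mixture keeps losing mass for two days or more, long after the initial drying. Urea is a white solid that decomposes slowly at this temperature, so a dry, white appearance cannot show that it is gone. Nor is slight browning a reason to stop early. A full cure leaves a slightly brown surface over a colorless bulk, and this discoloration deepens only a little in HCl.

Residual urea or its decomposition products are the likely cause of blackening, although extra moisture could instead absorb HCl fast enough to heat and char the cellulose. The long cure is a workable way to avoid the problem in either case.

This behavior is known for unwashed cotton with urea, phosphoric acid and monosodium phosphate. Other formulations, including those with ammonium phosphate, may carry the same risk. The minimum safe curing time isn't established, nor is whether a mass plateau, prewashing or the usual shorter cure at 150 °C makes exposure safe. If the cured material will never meet HCl gas, as in ordinary nanofiber production, this problem is no reason to change your schedule.

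## What to do

- Mix cellulose (counted as anhydroglucose units), phosphoric acid, monosodium phosphate and urea in water. A molar ratio of 1:0.5:0.5:4.7 works.
- Cure for 72 hours at 105 °C, venting the fumes.
- Blend the dry solid and let it take up ambient moisture. About 6.5 wt% moisture in the whole mixture works for a four-hour hydrolysis in 1.1 bar HCl at room temperature.
- If you want a shorter cure, first split a small batch between your schedule and the 72-hour cure. Condition both halves at the same humidity and give them the same HCl treatment, unwashed. If only your schedule gives blackening, that cure is insufficient.

By default, allow the full three days at 105 °C before HCl exposure, even if the material looks dry much earlier, and accept slight surface browning.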